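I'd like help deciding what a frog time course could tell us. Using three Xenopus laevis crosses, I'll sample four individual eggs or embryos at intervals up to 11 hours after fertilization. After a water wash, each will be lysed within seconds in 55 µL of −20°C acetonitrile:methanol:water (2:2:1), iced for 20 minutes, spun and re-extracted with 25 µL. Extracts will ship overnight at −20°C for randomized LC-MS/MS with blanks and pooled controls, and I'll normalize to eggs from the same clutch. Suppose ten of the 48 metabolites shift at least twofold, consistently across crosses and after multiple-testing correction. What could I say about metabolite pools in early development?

Each measurement comes from a single embryo, which raises the question of whether sampling or extraction could mimic developmental change. A Xenopus egg is about a microlitre, however, which is ample for abundant metabolites, and the embryo stays about that size over these 11 hours. Every stage therefore meets the same roughly fiftyfold excess of cold solvent, which stops metabolism quickly. Extraction losses and instrument response should be largely shared across stages, and randomization keeps drift from tracking age. Variation among embryos would add scatter, but would hardly produce matching twofold shifts in three crosses.

You could say that metabolite pools are remodelled during early development, with about a fifth of those measured changing at least twofold relative to the egg, reproducibly across clutches. Report the direction and timing of each, noting which move before the major onset of zygotic transcription at the midblastula transition. These are whole-embryo pool sizes, so a rise could reflect more production or less consumption, and the other 38 may be turning over rapidly at steady levels.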